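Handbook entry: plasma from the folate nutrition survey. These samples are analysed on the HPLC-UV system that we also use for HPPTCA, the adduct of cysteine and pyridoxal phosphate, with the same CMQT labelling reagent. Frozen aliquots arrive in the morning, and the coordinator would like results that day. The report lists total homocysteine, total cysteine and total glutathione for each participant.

Prepare these samples and inject them as soon as they are ready. A five-hour wait at room temperature after acidification is needed when HPPTCA is being measured, because that compound reacts slowly with leftover CMQT in acid. This report covers only total aminothiols, which label within minutes, so the ordinary procedure is right.

1. Thaw and mix the plasma so that aliquots are representative. Prepare calibrators by spiking pooled plasma with the three analytes across their expected ranges. Process them alongside the samples, with an unspiked pool.
2. Pipette 50 µL plasma into 50 µL of 0.2 M phosphate at pH 7.4. This sets a suitable pH for labelling.
3. Add 5 µL of 0.25 M tris(2-carboxyethyl)phosphine and let stand for 15 minutes. Reduction releases thiols from disulfides, including those on protein, so that the result is a total.
4. Mix in 10 µL of 0.1 M CMQT and give it five minutes, which is enough for the freed thiols.
5. Precipitate protein with 10 µL of 3 M perchloric acid. Proceed directly to centrifugation at 12,000 × g for ten minutes at 4 °C, which keeps precipitate off the column.
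6. Inject the supernatant onto C18. Elute with 0.1 M trichloroacetic acid at pH 1.7, raising acetonitrile from 11% to 40% in eight minutes. Monitor 355 nm, where the labelled thiols absorb.
7. Plot calibrator peak heights against added concentration after subtracting the unspiked pool, which contains these thiols naturally. Read each participant's values from those lines.
8. Check accuracy as percentage recovery, using 100 × (spiked result − unspiked result) / added concentration.

A peak ahead of the aminothiols may grow in vials late in the queue. That is consistent with HPPTCA becoming labelled, which barely affects cysteine. Leave it unquantified and issue the report the same day.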